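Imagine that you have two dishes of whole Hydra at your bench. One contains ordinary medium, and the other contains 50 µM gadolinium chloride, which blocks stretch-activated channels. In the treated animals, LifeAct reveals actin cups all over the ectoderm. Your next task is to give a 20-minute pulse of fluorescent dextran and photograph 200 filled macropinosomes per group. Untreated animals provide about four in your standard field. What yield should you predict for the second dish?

Predict about four per animal, and prepare 200 divided by four, or 50 animals, for each dish.

Think of a queue at a shop. It can grow because more customers arrive or because the till has jammed, so its length does not tell you the sales. Likewise, cup abundance is initiation rate multiplied by lifetime, whereas vesicle output is initiation rate multiplied by the fraction that seal. With this treatment, intact Hydra display many more cups but no detectable extra dextran-filled vesicles. We do not know whether cups stall, abort or make vesicles too poorly acidified for pHrodo to reveal. If you cut your animals threefold, expect a third of your photographs.

That finding covers only one dose and pulse length, and it allows a modest change. To test it, label both groups together, wash, relax them in 2% urethane and image before that toxic relaxant harms them. Use three or more independent preparations of about ten animals per condition, analyzed with animals nested within preparations. Only a gain in retained dextran justifies a smaller group.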